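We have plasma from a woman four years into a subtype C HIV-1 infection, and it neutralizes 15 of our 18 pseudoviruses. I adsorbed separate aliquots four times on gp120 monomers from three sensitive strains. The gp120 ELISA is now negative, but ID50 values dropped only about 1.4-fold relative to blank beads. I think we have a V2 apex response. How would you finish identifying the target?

Test the N332 supersite before settling on the apex. Your negative ELISA shows only that antibodies binding those monomers are gone, and up to roughly half of broad N332-dependent plasmas deplete poorly.

Alongside mutants at apex positions 160, 166, 169 and 171, run single and double supersite glycan knockouts, since neighboring glycans can substitute. Calculate parental ID50 over mutant ID50. Losses exceeding twofold in at least four strains, preferably across subtypes, outweigh your adsorption result. Experience elsewhere is mixed, so track agreement between adsorption and knockouts in your own donors.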